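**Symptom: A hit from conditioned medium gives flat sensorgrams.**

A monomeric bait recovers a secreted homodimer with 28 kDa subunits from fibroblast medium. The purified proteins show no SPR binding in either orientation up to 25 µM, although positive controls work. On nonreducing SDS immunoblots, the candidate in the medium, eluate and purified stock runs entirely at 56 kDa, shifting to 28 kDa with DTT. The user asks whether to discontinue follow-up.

**Diagnosis.** A dimer can give a false negative when the bait captures free subunits from the sample through a surface that assembly buries. For noncovalent dimers, that possibility calls for splitting the immobilized protein with acid and retesting after its signal halves.

These blots show a disulfide-linked dimer at every stage, including in the material the bait recovered. SPR therefore tested the same assembly state as the pull-down. An acid pulse would not break the covalent link in any case.

**Action.** Handle this as an ordinary negative.

1. Check that the expected response is well above noise. For one site, multiply the immobilized response by the ratio of analyte mass to immobilized protein mass.
2. Look for reference-channel binding that could cancel a real signal.
3. Confirm that the positive controls used the same surfaces and buffer.

If these checks pass, record no detectable direct binding under the tested conditions and discontinue follow-up. Background adsorption or an intermediary protein in the medium could account for the original hit.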